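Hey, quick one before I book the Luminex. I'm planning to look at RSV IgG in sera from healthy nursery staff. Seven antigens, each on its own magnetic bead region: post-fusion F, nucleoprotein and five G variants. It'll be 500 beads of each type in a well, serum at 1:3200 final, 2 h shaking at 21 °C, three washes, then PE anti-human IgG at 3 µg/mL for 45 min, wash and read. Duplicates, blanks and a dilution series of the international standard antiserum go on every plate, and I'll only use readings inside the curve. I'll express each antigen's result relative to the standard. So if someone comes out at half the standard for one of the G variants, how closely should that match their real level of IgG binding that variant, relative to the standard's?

The PE signal tells me how much IgG stays on each bead after washing, so I first wonder what would light up a bead if the donor had no antibody to that variant. IgG could stick to the bead, a tag or the glycans on G. To matter, that would have to be a sizeable share of the signal, which is unlikely for most healthy, repeatedly exposed adults at 1:3200. Buffer blanks wouldn't reveal it, but a control bead would. Antibody raised against another G variant that also binds this one counts as real binding for this question.

Could signal be hidden instead? The five G variants share epitopes, so their beads compete for the same antibodies. As a rough estimate, diffusion lets 500 beads clear at most about 6 µL in two hours. Shaking raises that, while finite binding rates lower it. In a 50 to 100 µL well, five regions might therefore remove a few tenths of the shared antibody, reducing its signal by perhaps 10 to 30%. However, the standard undergoes the same competition, so only the difference in cross-reactivity between donor and standard biases the ratio. A twofold error would need heavy depletion and very different antibody repertoires, which seems unlikely with so few beads.

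I also have to allow for affinity, since weakly bound IgG is preferentially lost in washing. Both donor and pooled standard should contain mature responses to repeated infection, so I expect modest differences here.

I'd read half the standard as approximately half its level of IgG binding that variant, roughly 0.4 to 0.6 for a typical donor, after correcting for dilution. That comparison holds within each antigen and doesn't compare absolute amounts between variants. I'd book the instrument, and run a few sera with single G regions alongside the full mix to confirm that competition is small.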